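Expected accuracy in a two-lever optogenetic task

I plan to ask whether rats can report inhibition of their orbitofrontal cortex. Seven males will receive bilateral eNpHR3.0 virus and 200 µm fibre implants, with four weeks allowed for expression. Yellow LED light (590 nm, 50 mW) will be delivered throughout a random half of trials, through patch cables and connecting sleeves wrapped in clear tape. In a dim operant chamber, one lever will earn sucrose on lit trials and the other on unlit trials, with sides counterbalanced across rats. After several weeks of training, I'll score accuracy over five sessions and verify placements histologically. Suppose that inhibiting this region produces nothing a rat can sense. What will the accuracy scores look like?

A rat learning a two-lever discrimination will use any cue that predicts reward. Light escapes at fibre connections, and clear tape does not block it. Although rats are relatively insensitive to deep red, they can see 590 nm light, and leakage from a 50 mW source would be conspicuous in a dim chamber. The glow would occur on every lit trial and no unlit trial, making it a perfect signal for the correct lever. Counterbalancing sides and verifying placements would not remove it.

Accuracy will therefore probably be well above the 50% chance level after several weeks, plausibly around 80–90% or higher as a rough estimate, even though the inhibition itself is imperceptible. The rats will have learned to report the light.

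Use opaque sleeves and cable jackets, cover the implant, and present a matching masking light on every trial. Also train opsin-free rats with identical illumination, which tests for remaining light or heat cues. Above-chance performance would implicate inhibition only if those controls stayed at chance.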